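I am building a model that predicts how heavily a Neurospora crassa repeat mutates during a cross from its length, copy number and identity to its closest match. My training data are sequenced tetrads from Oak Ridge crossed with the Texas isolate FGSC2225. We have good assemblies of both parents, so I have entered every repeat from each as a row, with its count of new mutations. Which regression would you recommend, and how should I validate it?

Decide which rows belong in the model first, because that matters more than the regression. FGSC2225 (Mauriceville) has a natural rid defect and carries out very little repeat-induced point mutation (RIP), even when its mate is proficient. Its long, nearly identical repeats will therefore look resistant. Pooling them with Oak Ridge repeats could cut predictions by about half and make any feature enriched in Mauriceville seem protective.

1. Confirm each mutation's parental origin with flanking markers, counting a 2:2 event once per ascus.
2. Examine rid and the mutation pattern in each parent. A competent genome should show many C-to-T or G-to-A changes running along one strand in repeats. A few isolated changes suggest deficiency.
3. Train only on competent genomes, and describe the Mauriceville rows separately. Its defect is thinly documented and may be incomplete, which those rows let you check.
4. Fit a negative binomial regression, accounting for callable length and detection rate, and validate by holding out whole repeat families.

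Test the model on other proficient strains before generalizing, since their overall activity differs considerably.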